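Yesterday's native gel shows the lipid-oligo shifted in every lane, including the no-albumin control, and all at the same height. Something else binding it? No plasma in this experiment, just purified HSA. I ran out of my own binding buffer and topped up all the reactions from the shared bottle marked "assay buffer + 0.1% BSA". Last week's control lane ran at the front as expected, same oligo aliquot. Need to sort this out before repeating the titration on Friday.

Yes, almost certainly the BSA in the shared buffer. At 0.1% it is about 15 µM, so even a partial top-up put micromolar albumin in every reaction, including your control. BSA binds lipid-oligos well and runs much like HSA, which explains the identical shift.

Make fresh binding buffer to your own recipe, without BSA. Before Friday, run a quick gel with the oligo in fresh buffer, in the shared buffer, and in fresh buffer plus HSA. The first should run at the front and the other two should shift. If the first still shifts, replace the water and loading dye and try a new oligo aliquot.

Then repeat the whole titration, since yesterday's gel can't give you an affinity. Remake any HSA or oligo dilutions that touched the shared buffer. A twofold series from about 100 µM down to 0.1 µM HSA, plus a zero, is a reasonable range if you haven't already settled on one. Use fatty acid free HSA if you have it, and keep to one lot, because bound fatty acids compete with the lipid. If you're worried about losing oligo to plastic without a carrier protein, use low-binding tubes.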